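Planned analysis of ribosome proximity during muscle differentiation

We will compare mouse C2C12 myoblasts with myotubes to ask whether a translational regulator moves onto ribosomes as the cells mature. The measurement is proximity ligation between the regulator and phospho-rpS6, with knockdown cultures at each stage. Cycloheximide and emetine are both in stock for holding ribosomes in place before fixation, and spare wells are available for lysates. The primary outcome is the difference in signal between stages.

Pretreatment will be qualified at each stage before the stages are compared. Choosing the most forceful block could erase a real difference, because emetine or an hour of cycloheximide at 200 µg/ml can diminish a regulator's signal. The accompanying eIF2α phosphorylation suggests that such cells have also stopped initiating translation.

Cultures will therefore receive either vehicle or 100 µg/ml cycloheximide for 15 minutes at 37 °C and go directly into fixative. Within each stage, we will compute (cycloheximide − knockdown)/(vehicle − knockdown), expressing dots per cytoplasmic area because myotubes are much larger. Lysates will provide the ratio of phosphorylated to total eIF2α, along with regulator, phospho-rpS6 and total rpS6 levels, which can shift counts independently of association.

The pulse qualifies if retention is close to one and the eIF2α ratio is unchanged from that stage's vehicle. We cannot assume it will, as support is limited to one protein in HeLa cells. Should either stage fail, the primary comparison will use the vehicle cultures from both.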